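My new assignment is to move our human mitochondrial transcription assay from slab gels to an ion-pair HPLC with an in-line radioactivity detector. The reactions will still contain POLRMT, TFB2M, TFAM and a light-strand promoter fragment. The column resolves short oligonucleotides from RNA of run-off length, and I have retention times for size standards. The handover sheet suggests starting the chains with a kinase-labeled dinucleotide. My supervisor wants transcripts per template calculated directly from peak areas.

A column changes how I count the products, but the polymerase still meets three identical bases at the start. On that run a dinucleotide slips, or it adds the +4 nucleotide ahead of turn and ends as an unproductive trimer. If those short species elute with free primer, I could see a tidy trace and simply conclude that the promoter is weak.

Could I hold the register with a trimer ending on the first different base? No, because that +2 to +4 molecule is the unproductive trimer itself, and adding it directly gives poor priming. I need the trimer for +1 to +3. Despite being a homopolymer, it is extended accurately and goes on to full length. The support for this is qualitative, so I will make no claim about the gain until I have compared the primers myself.

This is my order of work.

1. I will put the label on the trimer's 5′ phosphate and remove leftover labeled ATP, which would inflate my total counts.
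2. I will offer only the repeated nucleotide in one tube and only the +4 nucleotide in another. On a gel, I want no ladder from the first and efficient one-base extension from the second.
3. I will add all four cold NTPs, verify the run-off size by denaturing PAGE, and match that product to its peak.
4. With roughly 100 nM template and 1 µM each of POLRMT and TFB2M, I will increase primer until the yield stops rising and plenty remains unused.
5. I will bracket 300 nM TFAM, since overshooting inhibits, and quench during linear accumulation, probably at 5–15 minutes.
6. I will check that short and long RNAs are recovered equally, then integrate every radioactive peak, including unextended primer.
7. I will compute total primer concentration × run-off area ÷ total area, and divide by template concentration.

The answer covers primed chains only, and should be around 5–10 per template with TFAM activation.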